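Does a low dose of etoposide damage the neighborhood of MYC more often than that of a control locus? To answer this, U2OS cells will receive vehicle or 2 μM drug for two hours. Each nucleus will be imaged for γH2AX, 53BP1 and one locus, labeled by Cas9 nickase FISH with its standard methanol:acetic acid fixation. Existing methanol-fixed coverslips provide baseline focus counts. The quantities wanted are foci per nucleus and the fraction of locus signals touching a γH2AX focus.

A hasty experiment, fixed for FISH and then stained, would report almost no γH2AX at either locus and wrongly conclude that both were spared. Faint 53BP1 foci could make that result look credible.

To derive a better procedure, write the count as N = T × L × S × D. Here T is the true number of foci, L is the fraction available for labeling, S is the fraction whose label survives later processing, and D is the fraction detected.

Acid applied first extracts histones, driving L toward zero after mild damage. No rescaling can recover the missing positions. Acid applied after complete staining acts on S instead, and S stays near one. The antibodies may be precipitated in place, although that is unproven. A crosslinker therefore has little to add, and would probably impede Cas9.

The order follows directly. Secure L by fixing in prechilled 100% methanol (5 minutes, −20°C), washing in PBS, blocking in 1% BSA, and applying primaries (overnight, 4°C) and fluorescent secondaries (one hour, room temperature). Next, use fresh, cold 1:1 methanol:acetic acid (20 minutes, −20°C) and three PBS washes. Finish with nickase binding, helicase unwinding and probe hybridization at 37°C.

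That leaves D, which depends on contrast. Contrast can shrink as much as threefold, and measured colocalization can drop even while N holds steady. Derive thresholds from fully processed cells, and calculate touching signals divided by all locus signals under one protocol for both loci. Use the baseline counts for planning, starting at roughly 50 cells per condition per replicate and adjusting for variance.

Finally, test the assumption that S is near one, since it rests on little data and other laboratories' findings are mixed. Across 0, 1, 10 and 100 μM etoposide, compare methanol-only, acid-first and acid-last coverslips for each antibody. Acid-last counts should track methanol-only counts, both before and after FISH, and an H2B control should coincide with the DNA stain.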